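In cultured mouse embryonic fibroblasts, knocking out the mitochondrial fusion protein OPA1 nearly eliminates detectable mitoflashes while mitochondria keep depolarizing about as often as normal. A mitoflash is a brief pH rise in the mitochondrial matrix that accompanies a depolarization, a transient drop in membrane potential. Counting flashes alone would wrongly suggest that depolarizations had almost stopped.

OPA1 loss lowers coupling, the fraction of depolarizations with a detectable flash. Restoring OPA1, even a fusion-deficient form, partly rescues it. OPA1 may help generate the pH rise, or its loss may just make flashes harder to see. Cell-death inducers such as staurosporine also lower coupling in wild-type mouse embryonic fibroblasts.

Results differ between labs, so check coupling in your own control and test cells, starting with a few dozen depolarizations each. Here is a workable recipe.

1. Express the matrix pH probe mito-SypHer and load the potential dye TMRM at 20 nM for fibroblasts or 4 nM for HeLa cells. Image both together at 37°C and about one frame per second, exciting SypHer at 488 nm and TMRM at 561 nm.

2. Detect depolarizations in TMRM alone as abrupt, reversible fluorescence losses, excluding focus shifts. Check that events stand out from baseline noise, and try a threshold based on that noise first.

3. Look for a SypHer rise at the same place and time, initially allowing one frame between onsets.

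4. Calculate depolarizations per cell per minute and coupling. Judge coupling against your own matched control, since the near-complete coupling of normal fibroblasts isn't established for other cell types.

Flash counts do track depolarizations in unstressed mouse embryonic fibroblasts that are wild type or lack the mitofusins, OMA1 or YME1L. SypHer alone also suffices for measuring the duration of visible flashes or, once calibrated, resting pH. Whether coupling falls in other cell types, with other pH probes, or with OPA1 knockdown, disease mutations or respiratory defects isn't established, so run the check there too.

If depolarizations are scarce, verify dye loading and that the mitochondria are polarized before concluding that events are rarer. If coupling is high in both groups, use flash counts as a proxy under those conditions. If it is low or differs, report both depolarization frequency and coupling, and compare depolarization depth, resting TMRM signal, resting pH and SypHer's response range before naming a cause.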